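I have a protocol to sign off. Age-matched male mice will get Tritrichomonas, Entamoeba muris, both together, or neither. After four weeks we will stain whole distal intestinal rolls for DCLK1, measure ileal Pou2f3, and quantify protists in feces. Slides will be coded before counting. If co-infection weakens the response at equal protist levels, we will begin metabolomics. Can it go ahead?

Biased counting is what a reviewer would raise, but the slides are coded. My hesitation is over "equal levels", judged from material the host has already expelled. Steady export can coexist with a dwindling population, probably because export poorly samples organisms living in mucus. Our feces could thus hide a loss in the cecum, and trigger a metabolomics project to explain what may just be fewer protists.

With this co-infection, fecal Tritrichomonas can remain unchanged as cecal burden declines, and only the latter follows tuft transcripts well. I'll sign once the necropsy includes about 150 mg of cecal contents per mouse for ribosomal DNA qPCR. Ileal contents amplify too unreliably to replace it, and high cecal succinate wouldn't prove an undiminished stimulus. I'll also rewrite the decision rule: plot Pou2f3 against cecal copies, and start metabolomics only if co-infected mice fall below singly colonized mice at comparable burdens.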